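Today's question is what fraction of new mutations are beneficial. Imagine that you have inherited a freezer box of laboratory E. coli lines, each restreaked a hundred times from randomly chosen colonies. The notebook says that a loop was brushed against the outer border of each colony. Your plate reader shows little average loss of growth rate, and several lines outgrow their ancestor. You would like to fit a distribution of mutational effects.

Before fitting anything, follow that loop. It always collected from the expanding frontier, where rapid growth is thought to pay. Repeating that choice tends to give faster lines, just as repeatedly sampling the core gives slower, tougher ones. A naive fit would credit this selection to a generous supply of beneficial mutations.

For data you can fit, propagate new lines from entire colonies. Let a spot marked before plating identify the nearest isolated colony. Harvest it completely at a set age, disperse it thoroughly in 1 mL of sterile buffered saline, and immediately spread a dilution. Determine the viable count per colony, N, from time to time.

Next, model the selection that mixing leaves behind. Simulate growth to N cells, draw one founder at random, and repeat for all your transfers, with and without growth effects. Expect beneficial mutations to be overrepresented by roughly a fifth to a third, although this depends on the model and might approach twofold. Match the mean, the variance and the share of lines beating the ancestor. Several beneficial fractions may fit, so give the range and sequence to count mutations.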